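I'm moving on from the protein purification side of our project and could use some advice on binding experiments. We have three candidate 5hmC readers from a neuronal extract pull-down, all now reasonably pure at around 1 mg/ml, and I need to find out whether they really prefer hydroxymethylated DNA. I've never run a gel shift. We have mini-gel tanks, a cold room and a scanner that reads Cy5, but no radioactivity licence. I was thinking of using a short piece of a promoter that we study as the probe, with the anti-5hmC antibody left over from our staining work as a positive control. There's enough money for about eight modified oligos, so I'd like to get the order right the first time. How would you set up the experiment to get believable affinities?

I'd use Cy5 gel shifts with one 30 bp promoter duplex containing a central CpG, in unmodified, methylated and hydroxymethylated versions. Order three Cy5 top strands and three unlabelled bottoms, all HPLC purified. That makes five modified oligos, leaving three for unlabelled methylated and hydroxymethylated competitor tops and a spare.

- Anneal in 10 mM Tris, 50 mM NaCl with a slight excess of bottom strand, cooling slowly from 95°C.
- Titrate protein from 1 nM to several micromolar against 1 to 2 nM probe. Bind for 30 minutes in 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM DTT, 5% glycerol and 0.1 mg/ml BSA.
- Load without tracking dye, which can fluoresce, onto a pre-run 6% native gel in 0.5x TBE. Run cold at 100 V for about 45 minutes.
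- Fit fraction bound from three independent titrations, using a quadratic fit if Kd approaches the probe concentration.

Try the antibody first, but many prefer single-stranded DNA, so no shift doesn't condemn your probe. Even one that binds duplexes may barely shift 5hmC opposite an unmodified CpG, so test your 5hmC top strand alone and with each bottom to choose a positive control. Try your readers on those three pairings too. Confirm any preference by competition with the unlabelled duplexes, since differences may be only a few fold.

If material sticks in the wells, add 0.05% NP-40 and a little poly(dA-dT). If complexes fall apart during the run, switch to fluorescence polarisation with the same probes.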